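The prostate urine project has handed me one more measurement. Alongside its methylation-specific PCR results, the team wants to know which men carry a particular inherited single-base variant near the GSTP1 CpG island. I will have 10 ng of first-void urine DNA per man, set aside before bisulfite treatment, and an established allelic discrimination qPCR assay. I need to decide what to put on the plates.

With urine DNA this scarce, methylation assays on different regions and strands of an island often detect different patients, so I would pair them for cancer detection. But I am reading an inherited base in unconverted DNA. Methylation patterns and conversion play no part, and the variant is in ordinary cells as well as tumor cells. Ten nanograms supplies roughly 3,000 genome copies, so I am not chasing a rare target. I will run the one established assay with its usual controls and call genotypes from the clusters.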